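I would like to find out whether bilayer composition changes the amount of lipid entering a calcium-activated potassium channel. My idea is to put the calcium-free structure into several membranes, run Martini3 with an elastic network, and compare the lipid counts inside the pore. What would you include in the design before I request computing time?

The calcium-free state catches my attention. In Aplysia BK with intersubunit elastic bonds, that pore stays wet in Martini3 despite usually drying atomistically. Shutting water out greatly increases lipid entry and nearly levels the membranes, so ordinary runs can show a wet-only effect.

Check your channel's water and lipid counts against atomistic data. Should only the atomistic pore dry, your best option is to duplicate every system, remove and repel cavity water in the duplicate, and report wet and dry composition effects separately. Request enough time for those pairs.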